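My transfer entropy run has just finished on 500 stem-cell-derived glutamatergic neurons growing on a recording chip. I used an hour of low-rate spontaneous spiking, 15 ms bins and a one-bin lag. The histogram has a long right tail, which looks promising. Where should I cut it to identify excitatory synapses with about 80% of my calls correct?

Find out what that tail contains before cutting it. A cell that predicts another's silence scores highly too, and such pairs, usually unconnected, can be plentiful even in glutamatergic cultures.

For each pair, count the fired (1) and silent (0) combinations of source and next-bin target, then calculate D = n11·n00 − n10·n01. Plot transfer entropy against lagged correlation, note the tail's negative share, and retain only D > 0. If that share is substantial, you could get several times as many calls at the same precision. Background correction afterward generally adds less. Rejection is no evidence of inhibition.

Before deleting anything, consider your delays. If they vary and spike timing is precise, scan lags at about 1 ms resolution and evaluate D at each cross-correlation peak, because genuine excitation can appear negative elsewhere.

Finally, simulate known networks that fire like yours and choose the cutoff giving 80% precision. Run them with and without filtering and scanning, since the filter has only narrow simulation support and the combination is untested. Treat the resulting calls as provisional.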